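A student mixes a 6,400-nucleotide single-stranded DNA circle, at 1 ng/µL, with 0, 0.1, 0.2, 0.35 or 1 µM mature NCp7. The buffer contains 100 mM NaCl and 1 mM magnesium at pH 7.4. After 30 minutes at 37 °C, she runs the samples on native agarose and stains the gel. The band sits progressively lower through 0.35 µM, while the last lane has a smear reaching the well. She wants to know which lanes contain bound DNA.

Count the bands running ahead of the control as bound, compacted DNA, and score the smear separately as aggregation.

**Question 1. Why would looking only for retardation mislead her?**

She would detect binding only in the last lane. A long single strand is a loose coil, and NCp7 bridges its segments. For dilute circles in magnesium, the shrinkage outweighs the added mass and neutralized charge, so the complex travels faster.

**Question 2. Which lane should hold the most compact molecules?**

Multiplying ng/µL by three gives about 3 µM nucleotides. Compaction peaks near one protein per 8–10 nucleotides, or 0.30–0.38 µM here, which points to the 0.35 µM lane. At 1 µM, protein is in excess and the compact particles fuse.

**Question 3. How can she test this reading?**

She should prepare a smearing mixture again with both partners diluted equally. Fusion requires particles to meet, so dilution should favour the fast band. She should hold salt and magnesium constant, because lowering either encourages aggregation. Atomic force microscopy can confirm individual compact particles.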